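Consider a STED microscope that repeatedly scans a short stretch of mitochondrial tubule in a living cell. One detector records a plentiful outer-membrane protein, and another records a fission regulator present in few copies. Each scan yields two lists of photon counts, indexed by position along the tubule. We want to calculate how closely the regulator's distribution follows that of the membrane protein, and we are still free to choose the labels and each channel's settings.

Write each profile as pattern plus independent detection noise. Noise leaves covariance unchanged but divides variance by q, the real fraction. Hence observed r ≈ true r × √(q1 × q2).

Few molecules, partial labelling and tiny STED spots make the regulator's q small, even when its location is visible. Larger spots pool more signal, so record it confocally as a GFP fusion. Give STED and Halo, usually denser than SNAP, to the membrane protein, and correlate along its trace after registration. Resolution becomes confocal. The gain is unquantified, so pilot your dimmest cells.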